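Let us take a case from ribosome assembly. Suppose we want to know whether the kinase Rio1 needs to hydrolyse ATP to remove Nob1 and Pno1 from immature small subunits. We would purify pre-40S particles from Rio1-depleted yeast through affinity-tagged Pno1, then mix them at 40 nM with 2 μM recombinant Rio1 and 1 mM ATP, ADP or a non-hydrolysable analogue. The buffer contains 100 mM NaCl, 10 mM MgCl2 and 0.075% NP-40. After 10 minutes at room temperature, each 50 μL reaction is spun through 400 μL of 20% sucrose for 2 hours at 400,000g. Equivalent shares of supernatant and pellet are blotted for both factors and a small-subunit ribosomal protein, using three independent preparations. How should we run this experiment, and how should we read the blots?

I want supernatant signal to mean release by Rio1, so I first ask what the handling does. Dilution, detergent and two hours of spinning could let Nob1 and Pno1 fall off unaided. To hide a nucleotide effect, that loss would have to take a large share of each. Yet these factors stay bound through lysis, washing and elution, and 100 mM salt with a little non-ionic detergent is gentle. The magnesium stabilises the subunits, sucrose is benign, and NP-40 limits losses to the tube. I expect modest background, which a reaction without Rio1 will measure, along with any free Pno1 captured through its tag.

Could the cushion leave intact subunits in the supernatant? This force and time are ample for so short a column, and the ribosomal protein blot checks it directly.

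The nucleotides also do more than supply or withhold energy. An analogue may mimic ATP imperfectly, and ATPγS can be slowly hydrolysed, so I would choose fresh AMP-PNP and ATP-free ADP. With Rio1 in fiftyfold excess, I am testing a single round of removal, so a need for hydrolysis only in recycling Rio1 would not show.

I would run the experiment as planned, including particles alone and Rio1 without nucleotide. I would spin cold, collect the cushion with the supernatant, and calculate supernatant divided by supernatant plus pellet for each factor, checking the total against input. The ribosomal protein should stay in the pellet throughout. Release above background with ATP, but not ADP or AMP-PNP, supports a need for hydrolysis, which a hydrolysis-defective Rio1 could confirm. Equal release with ATP and AMP-PNP means that nucleotide binding suffices, while release with ADP too means that the triphosphate is unnecessary. No release anywhere leaves the question open.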